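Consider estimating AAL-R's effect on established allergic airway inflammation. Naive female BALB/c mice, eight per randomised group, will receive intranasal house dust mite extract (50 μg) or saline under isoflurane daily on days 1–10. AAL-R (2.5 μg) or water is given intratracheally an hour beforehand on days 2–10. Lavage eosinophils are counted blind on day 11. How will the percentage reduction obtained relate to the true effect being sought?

I first need to ask what is established when dosing begins. On day 2, these naive mice have had one allergen exposure. They may have some innate inflammation, but Th2 priming and substantial eosinophilia take roughly a week, so the drug is present through nearly all of sensitisation.

That matters for AAL-R, a sphingosine analogue whose phosphorylated form acts on S1P receptors. It can interfere with dendritic cell function and lymphocyte egress from lymph nodes, so eosinophils could fall because the allergic response never fully develops. The water group cannot separate that from suppression of existing disease.

Would a later start, say day 7, have the same flaw? Six daily 50 μg doses should generally prime BALB/c mice and begin eosinophil recruitment, so I would worry much less, although the inflammation would still be young.

As planned, I expect the percentage reduction to measure mainly prevention and probably to overestimate the effect on established inflammation, by an amount these data cannot reveal. I would give allergen alone through at least day 6, confirm eosinophilia in a satellite group, then give AAL-R or water on days 7–10 with continued challenge. For fully established disease, I would start after two or more weeks of exposure.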